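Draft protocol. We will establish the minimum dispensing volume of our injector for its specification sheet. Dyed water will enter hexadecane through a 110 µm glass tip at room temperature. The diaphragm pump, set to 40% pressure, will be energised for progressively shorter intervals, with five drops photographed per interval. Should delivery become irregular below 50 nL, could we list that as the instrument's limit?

Comments. Only one drive strength is explored, in a device that must build up force before it releases anything. In such devices, a slow build-up can make brief operations fail even though a faster one would succeed. Here the pump probably crosses the meniscus's capillary threshold too gradually at 40%. The result would describe that setting alone, and could overstate the instrument's minimum about twofold.

The smallest repeatable volume, typically near 25 nL, is found at maximum pressure with pulses of 10 ms or less. Please revise as follows.

1. Set maximum pressure and 10 ms, with no restrictor.
2. Shorten by 1–2 ms, retaining five replicates, until shots fail or scatter jumps.
3. Retest the shortest stable pulse with fresh drops.
4. List that volume with its scatter, pressure, duration, needle and fluids.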